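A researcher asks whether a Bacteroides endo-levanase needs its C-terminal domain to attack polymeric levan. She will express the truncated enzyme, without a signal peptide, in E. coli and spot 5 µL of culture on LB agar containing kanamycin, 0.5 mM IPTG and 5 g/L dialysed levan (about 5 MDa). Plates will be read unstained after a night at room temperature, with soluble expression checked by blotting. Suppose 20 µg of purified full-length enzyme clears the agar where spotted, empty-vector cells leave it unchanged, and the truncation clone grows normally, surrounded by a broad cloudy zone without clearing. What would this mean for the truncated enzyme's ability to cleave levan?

Start with what the plate reports. Levan of about 5 MDa scatters light, and clearing means that it has been cut into pieces too small and soluble to do so. Twenty micrograms of purified enzyme shows what extensive digestion looks like. It does not show what a much smaller dose would produce after one night at room temperature.

Next consider access. Without a signal peptide the enzyme stays mainly in the cytoplasm, and levan cannot enter, so an unchanged plate would have been uninformative even with a good soluble band. However, some cells in a dense, induced spot lyse as it grows, gradually releasing protein. Here the agar has changed well beyond the cells, so something has evidently diffused out.

Could that change be unrelated to cleavage? Ordinary metabolism might shift the pH and precipitate medium components, but the empty-vector cells should do likewise, and normal growth argues against massive lysis peculiar to the clone. Misfolded protein would mostly remain in the cells and is unlikely to be plentiful enough to cloud a broad area. An inactive enzyme might bind and bridge levan, but that needs multiple binding sites and substantial protein, and binding would restrict its spread. A catalyst explains a wide zone more easily.

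Now follow the digestion itself. An endo-enzyme first makes long fragments, and only later short oligosaccharides. Fragments freed from compact levan particles can plausibly associate into aggregates that scatter more light than the starting polymer. Turbidity can therefore rise before it falls, and a trickle of leaked enzyme could leave the plate at that intermediate stage by morning.

The cloudy zone most likely represents partial cleavage, meaning that the C-terminal domain is not essential for attacking polymeric levan, although it may improve efficiency. Confidence is moderate because turbidity is indirect evidence. The one check worth making is to compare levan size in extracts of cloudy and unaffected agar, expecting shorter chains in the cloudy zone.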